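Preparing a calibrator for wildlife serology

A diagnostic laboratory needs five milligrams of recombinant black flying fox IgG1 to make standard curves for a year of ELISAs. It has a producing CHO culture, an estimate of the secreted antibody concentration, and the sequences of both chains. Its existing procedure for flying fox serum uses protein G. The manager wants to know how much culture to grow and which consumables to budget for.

Choose the capture resin from the calibrator's own subclass, because the culture volume and budget both depend on recovery from that resin. For black flying fox IgG1, begin with protein A. Copying the serum procedure would exclude it needlessly, as this antibody purifies on both A and G. Serum may behave differently because it mixes subclasses, although that explanation is untested. Protein G also typically needs harsher elution, at pH 2.7.

Equal yields and capacities have not been established, so measure recovery in a pilot. Load a known amount below column capacity and wash with 25 mM Tris, 25 mM NaCl, pH 7.4. Elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, neutralise immediately, and exchange into PBS. Follow the heavy chain through load, flow-through and eluate, budgeting for G only if substantial intact antibody escapes.

The required volume is the target mass divided by the product of titre and fractional recovery. Before scaling up, confirm that the assay's secondary recognises the calibrator, since anti-bat reagents vary.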